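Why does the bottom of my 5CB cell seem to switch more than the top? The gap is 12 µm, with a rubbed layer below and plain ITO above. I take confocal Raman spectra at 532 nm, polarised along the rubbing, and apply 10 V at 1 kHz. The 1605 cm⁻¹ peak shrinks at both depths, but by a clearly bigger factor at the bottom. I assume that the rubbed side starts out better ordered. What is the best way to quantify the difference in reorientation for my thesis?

Most people would divide the off peak by the on peak at each depth and trust the optics to cancel. They do not cancel, because switching changes the refractive index of 5CB. Your focal volume moves and deforms at a fixed stage height, and the effect on the signal differs between top and bottom. The rubbed side may indeed be better ordered while most of your gap is optical.

The essential fix is to divide each spectrum by its own 625 cm⁻¹ band.

1. Validate that band on a uniformly aligned, untwisted cell. As you rotate the laser polarisation, it should remain constant while 1605 cm⁻¹ oscillates. If it varies with orientation, this correction will not work.

2. Use a thin coverslip and a small pinhole, around 25 µm. Millimetre-thick glass can smear the focus over more than your whole gap.

3. To find the interface, put roughly 1 mM [Fe(bipy)₃](BArF)₂ in a 0.5 µm PMMA alignment layer. Its 1486 cm⁻¹ signal is greatest at the interface, and a change on switching flags a changed focus. Do not normalise to it, since only the liquid crystal's own band samples the right volume.

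4. Keeping your present polarisation, measure S at 1605 cm⁻¹ and N at 625 cm⁻¹, off and on, at both depths.

5. Calculate R = (S_off/N_off)/(S_on/N_on). For independent errors, add the four relative uncertainties in quadrature. A gap exceeding the uncertainty supports different reorientation, and one that normalisation removes was optical.

6. Test your ordering idea separately using field-off S/N. Also check that field-on spectra at 0° and 90° match, as they should if the molecules point along the viewing axis.

Matching R values cannot exclude a thin anchored layer, since your resolution is no better than before. The evidence for this approach comes from one material and cell design, so measure N_off/N_on yourself to see how large your optical effect is.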